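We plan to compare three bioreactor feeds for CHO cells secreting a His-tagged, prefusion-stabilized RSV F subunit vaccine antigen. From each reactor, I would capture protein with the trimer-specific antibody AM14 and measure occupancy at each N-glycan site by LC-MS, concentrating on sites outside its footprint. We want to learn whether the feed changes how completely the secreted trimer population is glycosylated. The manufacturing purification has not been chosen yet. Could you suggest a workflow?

Your question concerns everything secreted as trimer, while your samples would contain only what AM14 recovers. Staying outside its footprint may not bridge that difference. With BG505 Env trimer, the antibody PGT145 yields occupancy more than 20% higher at a few sites than tag capture and size exclusion do, apparently because it picks out more completely glycosylated molecules. Some of those sites are far from its epitope.

I can't predict from Env whether AM14 will do this to F. If it does, a feed that lowers occupancy could look harmless, so build in a check.

1. Run replicate reactors for each feed and harvest them by the same criterion.
2. Divide one clarified harvest from each feed in two. Agreement under one feed would not guarantee agreement under the others.
3. Purify one portion with AM14 as planned.
4. Capture the other on Ni-NTA, exchanging the buffer first if the medium interferes with binding. Follow with size exclusion and collect the trimer peak, because nickel also retains unassembled protein.
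5. Digest and analyze the paired samples together, with replicates to establish measurement error. At each site, divide the occupied signal by the total of occupied and vacant signals.
6. Compare routes at every site, however distant from the epitope. Do not average across sites or apply the Env difference as a correction.
7. Repeat any discrepant comparison with an independent harvest. Bear in mind that the nickel route could have a bias of its own, for example if smaller species trail into the trimer peak.

If the routes agree for all three feeds, finish the study with AM14. If a gap recurs, carry both routes through the remaining reactors, compare feeds within each route, and report the two labeled sets. In that case, credit a feed with full occupancy at a site only when both preparations show it.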